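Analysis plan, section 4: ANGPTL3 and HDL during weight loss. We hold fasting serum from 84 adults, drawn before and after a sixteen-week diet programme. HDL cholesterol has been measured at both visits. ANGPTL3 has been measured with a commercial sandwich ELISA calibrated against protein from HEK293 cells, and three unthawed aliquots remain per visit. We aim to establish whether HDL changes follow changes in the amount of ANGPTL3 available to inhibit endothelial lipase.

The primary exposure will be trimeric ANGPTL3, because inhibition requires trimers. Our calibrator is mostly trimer, but serum appears to contain mostly inactive full-length monomer. The existing two-epitope ELISA counts both and probably overstates trimers more than twofold.

We will reassay using one N-terminal monoclonal, biotinylated for capture and separately labelled for detection. A captured monomer has no epitope left to detect. Wild-type calibrator will be checked by mass photometry, with nM calculated as ng/mL divided by 190.

Before analysis, Superdex 200 fractions of pooled serum must show one early trimer peak. A wild-type spike must raise it, while trimerisation-defective L124A must raise the later total peak and barely affect trimer signal. We will confirm monomer by immunoprecipitation and blue native PAGE, and correct for cross-reactivity with purified ANGPTL3/8.

HDL change will be regressed on trimer change, with total ANGPTL3, the trimer-to-total mass ratio and ANGPTL3/8 reported alongside. Evidence for a stable ratio is sparse and limited to health, so we will compare it between visits. We will not calculate percentage inhibition.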